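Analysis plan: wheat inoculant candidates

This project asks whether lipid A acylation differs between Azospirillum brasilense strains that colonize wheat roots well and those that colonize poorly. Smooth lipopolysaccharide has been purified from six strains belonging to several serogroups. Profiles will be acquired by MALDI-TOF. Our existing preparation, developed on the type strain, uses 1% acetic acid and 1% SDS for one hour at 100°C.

Cleavage will be verified strain by strain, because a resistant strain can give clean spectra from an unrepresentative fraction. We will compare equal amounts of hydrolyzed and untreated material on silver-stained gels, looking for disappearance of the O-antigen ladder. Persistent ladders will trigger four-hour time courses at 100°C, sampled hourly, with acid and SDS both at 2% and then, if necessary, 4%. Each strain will receive its mildest effective treatment. Escalated results must be reproduced on an independent preparation heated in 1 M acetic acid at 100°C for 1.5 to 4 hours.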